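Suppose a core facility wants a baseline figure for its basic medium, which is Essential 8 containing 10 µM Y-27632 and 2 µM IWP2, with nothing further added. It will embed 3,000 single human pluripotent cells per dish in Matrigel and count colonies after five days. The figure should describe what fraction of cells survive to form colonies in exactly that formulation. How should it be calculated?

Let N cells enter the gel, each with probability p of surviving and growing in the stated medium. Assume that every colony comes from one cell and stays separate from its neighbours. The expected count C is then Np, so the percentage cloning efficiency is 100 × C / N.

Under these conditions p may be very small, since sparse embedded cells die despite Y-27632. That is a problem when the aim is to establish a culture or judge how well a line can clone. For those aims, one adds 1% human serum albumin, which lifts survival to around CloneR's level, and checks it against dishes without albumin because labs get differing results.

Here, though, p in the albumin-free medium is the very quantity requested. Every death belongs in the answer, and a rescue would measure a different probability.

The facility should therefore seed triplicate dishes in the unchanged medium, keep Y-27632 and IWP2 for all five days, and report the mean and spread of 100 × C / 3,000, including any zeros.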